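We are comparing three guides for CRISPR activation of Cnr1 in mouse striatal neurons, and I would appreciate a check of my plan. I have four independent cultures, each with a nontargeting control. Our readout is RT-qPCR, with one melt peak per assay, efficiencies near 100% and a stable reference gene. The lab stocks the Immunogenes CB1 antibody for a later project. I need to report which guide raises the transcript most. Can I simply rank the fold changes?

Yes, you can. The known complication in Cnr1 activation concerns western blots with several bands. With the Immunogenes antibody, the minor ~45 kDa band may increase two- to fivefold while the major ~33 kDa band holds steady. The strongest band or the combined signal can then mask upregulation, even with knockout validation. Your question is about RNA, and each assay measures one product, so the usual calculation applies.

1. Average the technical replicates, and subtract the reference Ct from the Cnr1 Ct to obtain ΔCt.
2. Subtract the ΔCt of the same culture's nontargeting control to obtain ΔΔCt.
3. Calculate fold change as 2^(−ΔΔCt).
4. Rank the guides by mean ΔΔCt, with the most negative first. Run statistics on the ΔCt values, accounting for culture, and show all four replicates.

Describe the winner as the strongest activator of the transcript, since protein need not rise proportionally. Whoever runs the later blots should test each band's response in a pilot, because labs do not all see the same pattern.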